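A flat current trace can persuade a hurried observer that the ion channel polycystin-2 does nothing in frog oocytes. The customary recording comes a few days after its mRNA is injected, whereas current takes about a week to appear, possibly because the protein gathers slowly at the surface. Any waiting period inherited from prompt subjects can make a tardy one look incapable.

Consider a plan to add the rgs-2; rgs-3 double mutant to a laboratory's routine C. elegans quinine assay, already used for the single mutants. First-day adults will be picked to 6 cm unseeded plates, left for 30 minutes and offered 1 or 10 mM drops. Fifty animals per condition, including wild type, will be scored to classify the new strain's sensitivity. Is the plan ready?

Here too, the waiting period is inherited, and a slower subject would be marked as failing. The half hour corresponds to the customary incubation, and the double mutant to the slow channel. Single mutants look defective at 10 minutes off food but hypersensitive by 30. The double needs roughly 45 minutes to match them at 1 mM, and 60 to avoid 10 mM normally. The plan would therefore label as insensitive a strain that can outrespond wild type.

The remedy goes further than booking a later session, because the worm phenotype changes direction while wild-type avoidance itself declines. Replace the single wait with tests at 10, 30, 45 and 60 minutes for all four genotypes. Use separate animals at each point, with buffer and both doses. Express every mutant score as a difference from wild type at that same time, and add later points if the difference is still growing.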